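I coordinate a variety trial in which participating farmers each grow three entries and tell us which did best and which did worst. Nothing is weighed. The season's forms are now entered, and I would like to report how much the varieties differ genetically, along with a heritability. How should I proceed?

The usual analysis estimates variety means and then weights them by precision, which can understate genetic spread. A variety that nearly always wins or loses has a huge variance, so weighting effectively discards both extremes.

Count your farms first. Roughly 30 per variety will generally do if genetic SD is under twice residual SD. Beyond that ratio, even 100 may be too few. Then proceed as follows.

1. Fit a Thurstonian model with normal errors, residual variance one and a reference mean of zero.
2. Invert the observed information matrix and convert the covariances to quasi-variances, q.
3. Plot q against the means. A U shape is ordinary, but exploding ends call for more farms or reporting only the order. Deleting those varieties also narrows the spread.
4. Fit an intercept and random variety effects to the means by REML, with weights 1/q.
5. Calculate heritability as 1 − v/(2 × genetic variance), where v is the mean prediction error variance of pairwise differences.

The farm counts rest on single-environment simulations. Check them by simulating your layout, including true SDs above your estimate.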